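A protein chemist would naturally assume that the cleanest fraction gives the fairest binding test. But pure trimers of the synaptic protein gephyrin form no lasting complex with shortened collybistin, its partner, in buffer. Larger assemblies or brain lipids permit it, probably by helping gephyrin contact itself. Stripping away context can conceal a real interaction.

Exercise.

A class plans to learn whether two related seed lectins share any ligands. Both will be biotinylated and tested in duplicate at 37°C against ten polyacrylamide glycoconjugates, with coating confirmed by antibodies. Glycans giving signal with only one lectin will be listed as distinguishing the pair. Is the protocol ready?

Solution. Every sugar appears in just one simplified form, and such forms may lack what a partner needs for binding. The conjugate is this experiment's trimer in buffer. If it suits only one lectin, a shared ligand will be listed as a difference. No equivalent of the rescuing lipid is known here, so presentation must be varied.

The protocol needs extending. Limited evidence shows that a glycan can be missed on one carrier and detected on another, perhaps through differing access, which antibody staining cannot assess for a lectin. Coat each candidate on both polyacrylamide and human serum albumin at about 10 µg/ml, with carrier-only controls. Run both lectins at 4°C and 37°C, and check them on phenotyped saliva before claiming that either ignores a glycan.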